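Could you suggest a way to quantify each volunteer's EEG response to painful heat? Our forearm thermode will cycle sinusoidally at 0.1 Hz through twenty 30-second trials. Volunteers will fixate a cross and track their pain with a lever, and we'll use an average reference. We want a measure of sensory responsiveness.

Your volunteers will be acting on the same schedule as the stimulus, and a measure that spans two sources overstates whichever it is named after. Mouse telomeres look too long on gels for this reason: the fragments being sized include neighbouring DNA.

Your oversized fragment would be the customary sum of fundamental and harmonics, which could pass off lever work as heat sensitivity. The evidence is limited, but rating adds power at 0.2 and 0.3 Hz with slow sound and may do so with heat, whose fundamental is strong with or without rating.

Use the fundamental alone. Keep the high-pass at or below 0.02 Hz, filter out brief repeating transients, and average log power across trials around Cz. From the value at 0.1 Hz, subtract the mean at 0.067 and 0.133 Hz. Record matching trials without rating too, and take a harmonic only from those, if it persists there.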